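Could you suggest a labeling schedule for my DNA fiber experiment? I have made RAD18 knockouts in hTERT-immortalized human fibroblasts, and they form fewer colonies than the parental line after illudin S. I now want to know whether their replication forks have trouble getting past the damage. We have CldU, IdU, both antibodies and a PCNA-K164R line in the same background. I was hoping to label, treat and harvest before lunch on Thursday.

The usual schedule adds IdU straight after treatment to keep the tracks close together, but that could make your knockout look normal. The effect of illudin S develops for hours after washout, probably because the drug must be reduced before it alkylates DNA. Allow five hours plus washes:

1. Label with 25 µM CldU for 30 minutes without drug, then wash.
2. Give 50 ng/ml illudin S for one hour.
3. Wash, then wait three hours without drug or label. This step matters most.
4. Label with 250 µM IdU for 30 minutes.
5. Wash with cold PBS and harvest.

Forks travel, terminate and start between the pulses, so measure each color independently, whether or not tracks touch. Divide median IdU length by median CldU length for each condition.

Give every genotype a vehicle control with the same wait, and check for ratios near one. Treated parental cells may also stay near one, so include PCNA-K164R to confirm that the drug worked.

Three hours rests on limited evidence. Check it in your fibroblasts by trying zero, one and three hours, and keep the shortest wait that clearly separates PCNA-K164R from parental cells.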